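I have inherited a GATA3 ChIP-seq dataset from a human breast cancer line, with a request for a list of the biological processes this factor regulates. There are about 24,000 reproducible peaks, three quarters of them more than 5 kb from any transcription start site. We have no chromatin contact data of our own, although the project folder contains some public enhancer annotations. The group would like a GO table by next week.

First I need to turn peaks into genes. Proximity alone will miss enhancers that reach past their neighbors, which can hide processes such as chromatin organization. I am tempted to keep only peaks with documented targets, but the catalogs are so incomplete that I would throw away real signal and lose the benefit of the links. So my most important decision is that unlinked peaks stay in and go to the nearest gene.

Here is my order of work.

1. I will give peaks within 5 kb of a start site to the nearest gene.
2. I will pool DNase hypersensitive sites and CAGE enhancers across cell types and trim off promoter windows. Their boundaries otherwise stay as they are, since widening to 1 kb hurts much more often than it helps.
3. I will link them using the union of direct ChIA-PET contacts, CAGE expression correlations and DNase signal correlations, allowing several targets each. Pooled public loops should suffice.
4. I will send every remaining distal peak to the nearest start site and confirm that the map covers the whole genome.
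5. I will run Poly-Enrich, because genes assigned more sequence catch more peaks by chance.

To check the map, I can treat GATA3's own GO biological process terms with 15–2,000 genes as positives and sample equally many size-matched negatives, excluding close relatives. Calling enrichment at FDR < 0.05, I will average F1 = 2TP/(2TP + FP + FN) over ten samplings. Choosing between this map and plain proximity needs additional factors, a paired Wilcoxon test on identical peak sets, and confirmation on held-out factors.

I expect only a modest gain with promoter peaks included. I should also tell the group that annotations are a proxy for regulation, and that any single target they pursue needs stricter evidence from our cell type.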